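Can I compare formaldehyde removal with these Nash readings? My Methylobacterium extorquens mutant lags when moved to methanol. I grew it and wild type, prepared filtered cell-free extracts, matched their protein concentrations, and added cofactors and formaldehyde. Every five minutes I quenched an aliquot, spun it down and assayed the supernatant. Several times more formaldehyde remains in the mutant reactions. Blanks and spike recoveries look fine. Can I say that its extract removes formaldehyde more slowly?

Yes, you can. Supernatant misleads when intact cells hold a separate pool, because a mutant can release extra formaldehyde while its internal level and viability remain normal. That situation calls for assaying lysed pellets and counting survivors.

Your reactions are cell-free, so the liquid you sampled is the same liquid the enzymes work in. Go ahead with your Nash data. Plot concentration against time, fit the initial linear decline, subtract any loss without extract, and divide by protein concentration. Compare independent preparations, and report the rates as extract activity under your assay conditions.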